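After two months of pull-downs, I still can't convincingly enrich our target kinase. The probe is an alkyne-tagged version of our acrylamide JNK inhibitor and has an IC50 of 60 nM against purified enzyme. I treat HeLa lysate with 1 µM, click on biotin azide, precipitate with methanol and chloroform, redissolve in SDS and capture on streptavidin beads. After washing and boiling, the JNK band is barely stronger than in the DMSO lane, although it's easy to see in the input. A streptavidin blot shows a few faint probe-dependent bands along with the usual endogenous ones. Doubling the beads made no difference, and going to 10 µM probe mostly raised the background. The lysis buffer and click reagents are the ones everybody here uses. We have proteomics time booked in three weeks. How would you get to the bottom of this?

I'd suspect the shared lysis buffer first. DTT or mercaptoethanol can consume acrylamides, and these, EDTA and Tris can all impair the click. Check the recipe, then try 50 mM HEPES pH 7.5, 150 mM NaCl, 0.5% NP-40 and EDTA-free protease inhibitors.

This week, label recombinant JNK with 1 µM probe for an hour in clean buffer. Check it by intact MS, spike it into both lysates, click and blot for biotin.

- No adduct means the probe reacts poorly, which a 60 nM IC50 doesn't exclude. Incubate longer or move the alkyne.
- Signal only in the new lysate implicates the buffer.
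- Adduct without signal in either points to the click reagents. Use 100 µM biotin azide, 1 mM copper sulfate premixed with 2 mM THPTA, and 5 mM fresh ascorbate.
- Signal in both calls for blotting the redissolved pellet, flow-through and eluate. Sonicate the pellet fully, dilute SDS to 0.2% for capture, and boil in sample buffer with 2 mM biotin.

If the spike enriches but endogenous JNK doesn't, treat live cells with 1 µM probe for two to three hours. Competition by tenfold excess parent, added first, confirms specificity.

Without enrichment by week two, use the booking to compete your parent inhibitor against a desthiobiotin-ATP probe, which I'd order now.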